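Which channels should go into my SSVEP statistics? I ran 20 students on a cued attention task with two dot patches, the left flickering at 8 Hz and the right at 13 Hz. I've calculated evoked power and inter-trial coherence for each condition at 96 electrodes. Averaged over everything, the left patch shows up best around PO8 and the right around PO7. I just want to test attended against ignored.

Use all 96 in a cluster-based permutation test of attended minus ignored. PO7 and PO8 are fine for demonstrating that your tags worked. However, the left patch's attention effect could sit over the left hemisphere, well away from PO8, and likewise for the right. Averaging over everything makes your selection noncircular, but it can still point you to the wrong place.

Take one patch and measure at a time. Get a paired t-value per electrode, threshold at p < .05, and add together touching values with matching signs. Make sure your adjacency bridges the hemispheres. Now negate each student's whole difference map at random, recluster, and note the biggest absolute sum. Do that at least 1,000 times. Given your four tests, count an observed cluster as significant if its magnitude falls in the top 1.25% of those maxima.

Evidence for same-side effects is sparse, so plot attended, ignored and difference maps to see what yours does. Look at adjacent frequencies too, because a broad ipsilateral increase may be spontaneous alpha.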